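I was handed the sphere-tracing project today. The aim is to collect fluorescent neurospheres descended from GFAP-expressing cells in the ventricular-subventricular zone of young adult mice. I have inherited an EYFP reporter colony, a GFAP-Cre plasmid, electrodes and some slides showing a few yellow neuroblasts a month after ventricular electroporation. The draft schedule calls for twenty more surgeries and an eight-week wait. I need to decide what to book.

I should obtain GFAP-CreERT2 reporter mice and induce them with tamoxifen before booking twenty surgeries. The plasmid looks equivalent on paper, but its route decides which cells get it. From the adult ventricle it mostly enters the ependymal layer, leaving the sphere-forming lineage essentially untouched even two months on. Those neuroblasts tempted me, yet the electroporated population can make a few neurons without making spheres. The transgene avoids the access problem, although I must allow for recombination in deeper astrocytes too.

The evidence behind this is fairly thin, so I will try about three mice each way, and section parallel electroporated animals to confirm delivery. I will write down my size cutoff first. Yellow clusters of 5-10 cells get their own column, because I expect them to stall and disappear. Anything larger must survive passaging.

Then I can budget mice as spheres wanted divided by labeled spheres per mouse. If none of N spheres is yellow, I will record a rough 95% ceiling of 3/N and drop that method.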